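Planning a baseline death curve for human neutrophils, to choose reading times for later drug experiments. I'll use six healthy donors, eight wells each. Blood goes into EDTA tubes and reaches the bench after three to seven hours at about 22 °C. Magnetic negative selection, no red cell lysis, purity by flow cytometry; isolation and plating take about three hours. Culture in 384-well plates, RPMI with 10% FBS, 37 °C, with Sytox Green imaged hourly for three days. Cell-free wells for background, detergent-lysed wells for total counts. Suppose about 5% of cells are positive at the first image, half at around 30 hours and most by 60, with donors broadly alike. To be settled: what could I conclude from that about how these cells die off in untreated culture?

I could conclude that these neutrophils start out largely intact and die spontaneously over the next two to three days, with a median time to membrane failure of about 30 hours after plating. The pattern is reproducible across healthy donors and is a usable baseline for the drug experiments.

This fits normal neutrophil behaviour. Without added survival factors, many enter apoptosis within the first day and lose membrane integrity some hours later. Sytox Green reports that last step, so the curve times permeabilisation and does not itself identify the death pathway. Cell-free wells set the background, lysed wells give the denominator, and the six donors are the biological replicates.

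Could the three to seven hours in the tube have aged or activated the cells enough to mislead me? Ageing is slower at 22 °C than at 37 °C, the cells sit in their own plasma, and EDTA limits calcium-dependent activation. Even counted hour for hour, the four-hour spread in holding time is small against a 30-hour median, and the real effect is probably less. Substantial injury would tend to give many positives at the start, an early wave of death, or donors separating by delivery time. About 5% initial positives and similar curves argue against that. Later drug and vehicle wells will also share the same blood and the same wait, so the hold is no reason to change the plan.

For reading times, I will take the first image as baseline and use about 30 hours as the main comparison, where there is most room to see a shift in either direction. A reading at 12 to 18 hours will pick up drugs that hasten death, and one at 48 to 60 hours will show protection, since most untreated cells will be positive by the end of that window.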